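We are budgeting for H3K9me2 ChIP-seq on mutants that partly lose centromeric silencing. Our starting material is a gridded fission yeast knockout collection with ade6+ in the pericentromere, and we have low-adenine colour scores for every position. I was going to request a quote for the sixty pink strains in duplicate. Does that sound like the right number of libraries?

Partial silencing mutants are considerably more concentrated among moderate growers on adenine-free medium than among pink colonies, so your sixty could waste much of the budget. First replicate the whole collection onto PMG without adenine. Once sir2Δ separates from wild type, rate growth as strong, intermediate, slight or wild type. Retain the two highest ratings, with no colour condition or pink quota. Evidence for that threshold is modest, so check where known silencing genes fall. Then base your quote on the intermediate growers whose deletions and raised native centromeric transcripts you confirm, plus controls.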